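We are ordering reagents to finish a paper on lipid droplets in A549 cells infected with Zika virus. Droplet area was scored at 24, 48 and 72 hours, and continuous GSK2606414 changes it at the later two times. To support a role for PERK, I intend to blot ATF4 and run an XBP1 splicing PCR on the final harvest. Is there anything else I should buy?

Buy antibodies to PERK, phospho-IRE1α and total IRE1α. By your final harvest, ATF4 and spliced XBP1 will probably have faded even in vehicle, although both sensors remain phosphorylated. Your assays could therefore miss a real complication: this drug can partly reduce IRE1α phosphorylation at 48 and 72 hours, just when your droplets change, while sparing it at 24. That pattern has a small evidence base, so check it with your strain.

Harvest mock and infected cells, with and without drug, at each scoring time in at least three independent experiments. Include tunicamycin with and without drug, and run all three antibodies with a loading control. Disappearance of the slow PERK band confirms inhibition.

For IRE1α, let R be phosphorylated signal over total, and compute percent inhibition as 100 × (1 − R with drug / R with vehicle). Use a paired test on log ratios, and watch for falling totals.

If R declines, titrate against both sensors at 48 hours. They may well fall together. If so, state that in the paper and rescore droplets with an unrelated PERK inhibitor.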